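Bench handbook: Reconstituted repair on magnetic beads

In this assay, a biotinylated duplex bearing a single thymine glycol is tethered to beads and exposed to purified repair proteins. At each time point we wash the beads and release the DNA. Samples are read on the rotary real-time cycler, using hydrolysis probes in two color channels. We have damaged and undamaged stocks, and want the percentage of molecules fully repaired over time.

Most people would first put primers on either side of the lesion and rely on the polymerase stalling. However, it gets through thymine glycol often enough to mimic several percent repair, and probe detection does nothing to prevent that.

1. **End the test primer one nucleotide past the lesion.** For damage at template position n, put the penultimate base, an A, opposite n and the 3′ base opposite n−1. Expect damaged DNA to lag by around five or six cycles, more than with primers ending before or opposite it. The terminal pair may act like a mismatch, although that explanation is untested.
2. **Choose a probe mix containing only non-proofreading Taq.** Proofreading reduces the lag to about a cycle, possibly by trimming the primer.
3. **Keep the complementary strand from amplifying.** Block its 3′ end and omit the other primer's site, since this undamaged strand would otherwise count as repair.
4. **Screen endpoints from −1 through +2, with the lesion as 0.** Support for +1 is limited to one sequence context. Using both pure stocks, select the largest gap that preserves efficient control amplification.
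5. **Use touchdown to widen the gap.** Run ten cycles descending from 64 to 60 °C, then thirty at 60 °C. If necessary, make the 3′ base a locked nucleic acid, accepting slower amplification. Two locked bases nearly stop it.
6. **Titrate input between 1 attomole and 1 femtomole.** Less risks false positives, while more can amplify during touchdown.
7. **Normalize to a lesion-free amplicon on the same molecule.** This corrects for bead losses. Calculate ΔCt = Ct(test) − Ct(reference), then subtract the ΔCt of an undamaged control processed alongside to obtain ΔΔCt. With near-perfect doubling, f = 2^(−ΔΔCt).
8. **Correct and verify.** Some background survives, so report (f − b)/(1 − b), where b is f for untreated damaged stock. Check that known mixtures resolve the levels expected at early time points.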